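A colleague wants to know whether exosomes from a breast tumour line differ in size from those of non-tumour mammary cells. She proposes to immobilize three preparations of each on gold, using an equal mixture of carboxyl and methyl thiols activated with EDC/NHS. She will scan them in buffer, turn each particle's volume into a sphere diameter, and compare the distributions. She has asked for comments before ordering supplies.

The replication is sensible, but I would replace the gold with poly-L-lysine/glutaraldehyde mica. Exosomes from at least some sources bind in smaller numbers and measure lower on her proposed monolayer. Her conversion to spheres does not repair this: their diameters remain near half of those on the mica, which are closer to independent size measurements.

Using the same gold for both lines does not ensure that the error cancels. Rupture of large vesicles and preferential retention of small ones are both possible explanations, neither confirmed, and she has no assurance that her two populations would be affected equally.

She should coat newly cleaved mica with 100–200 µL of 0.01% poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, before adding 15 µL of exosomes. All three incubations last 30 minutes and end with a pH 7.2 PBS rinse. Imaging stays in PBS, with diameter taken as (D²H)^(1/3) from the height H and tip-corrected half-height width D. Electron microscopy of one stock per line would check the sizes.

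I recommend ordering mica and running all six preparations on it.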